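How can a folded protein look unfolded? According to my NMR reading, it only has to clump. Large particles tumble slowly, the signals from the rigid core broaden away, and mainly floppy segments remain visible. Dilution and mild detergent can bring the core back. So before redesigning a disappointing experiment, I should ask whether its concentrated ingredient is really dispersed.

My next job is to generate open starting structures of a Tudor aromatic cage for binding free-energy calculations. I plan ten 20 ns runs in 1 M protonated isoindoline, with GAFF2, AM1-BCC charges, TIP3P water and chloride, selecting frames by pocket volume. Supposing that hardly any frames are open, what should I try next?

Again I'd have a weak response from something crowded enough to associate. This time it's the probe that would be lost to clusters, with missing openings in place of missing peaks, and I might discard a good probe just as a spectroscopist discards a good construct. Dilution would cost me encounters, so I want something like the detergent, but acting only between probes.

I can't rely on the positive charge, because this isoindoline model π-stacks anyway. I'll plot the ring-centre radial distribution, looking for a strong 3.5–6 Å peak and long-lived stacks. If I find them, I'll fix an uncharged dummy atom in the middle of each aromatic ring, with Rmin = 12 Å and ε = 0.0001 kcal/mol between dummies and no interaction with anything else. Then I'll rerun, taking frames only after the peak has disappeared.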